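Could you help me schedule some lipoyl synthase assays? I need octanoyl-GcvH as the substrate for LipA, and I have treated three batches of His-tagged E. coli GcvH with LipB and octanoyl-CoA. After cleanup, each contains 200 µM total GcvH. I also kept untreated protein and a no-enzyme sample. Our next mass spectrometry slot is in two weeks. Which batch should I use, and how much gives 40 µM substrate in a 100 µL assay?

Both answers depend on the fraction that is octanoylated, and you can estimate that today with 12% SDS-PAGE. The modified protein forms a separate band below apo-GcvH. Its extra 126 Da sounds too small to see, but mass is a poor guide to how this small acidic protein migrates. Taking the upper band as product would reverse your ranking of the batches.

1. Bring a sample of each batch to 1× SDS loading buffer.
2. Run them with your two controls and a mixture of untreated and treated protein. Adjust loading and run length until that mixture resolves.
3. Calculate f = lower / (upper + lower) from the GcvH bands in each lane, ignoring residual LipB.
4. Choose the batch with the highest f. Its substrate concentration is 200 × f µM, so each assay needs 20 / f µL.

Treat that volume as provisional until you have calibrated the staining with known mixtures. Before fitting LipA kinetic constants, check the fraction by C18 HPLC, and use your booked slot to confirm the intact mass.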